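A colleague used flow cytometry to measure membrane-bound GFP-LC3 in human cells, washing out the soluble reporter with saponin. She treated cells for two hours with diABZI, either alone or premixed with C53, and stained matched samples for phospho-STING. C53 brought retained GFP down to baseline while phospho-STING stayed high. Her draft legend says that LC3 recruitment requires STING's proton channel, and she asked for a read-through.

The legend goes beyond the data. When C53 arrives with the agonist, STING can become trapped in puncta before the Golgi. It then never reaches the post-Golgi vesicles where most LC3 lipidation happens. TBK1 and STING are still phosphorylated in this state, so the phospho-stain cannot vouch for transport, and the cytometer does not show location. So far, she has only separated lipidation from TBK1 signaling.

The essential change is to add C53 later.

1. Fix cells at 0, 30, 60, 90 and 120 minutes after diABZI alone. Stain STING with GM130 or Golgin97. Avoid TGN46, which leaves the Golgi upon STING activation.
2. Divide Golgi-overlapping STING intensity by total STING intensity in each cell. Select the peak, before LC3 puncta form. About 60 minutes is a starting estimate for U2OS cells given 1 µM diABZI.
3. Stimulate the cytometry samples with agonist alone, add C53 at that peak, and leave it on. Waiting two hours would give a false negative, because lipidation has saturated and is not then reversed.
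4. Collect about two hours after stimulation, including agonist-only, C53-only and premixed controls. Blot matched lysates for LC3-II and phospho-TBK1.
5. Confirm on parallel coverslips that STING reaches and leaves the Golgi with delayed C53. Use confocal imaging, since the vesicles cluster beside the stacks.
6. Check channel block with lyso-pHluorin in cells lacking GFP-LC3. The bright puncta normally seen at 60–120 minutes should nearly vanish.

The trapping has been seen in few lines and findings vary between labs, so she should image her premixed condition too. If delayed C53 removes retained LC3 while sparing transport and phosphorylation, she can report pharmacological support for channel dependence, acknowledging that C53 could have other effects.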